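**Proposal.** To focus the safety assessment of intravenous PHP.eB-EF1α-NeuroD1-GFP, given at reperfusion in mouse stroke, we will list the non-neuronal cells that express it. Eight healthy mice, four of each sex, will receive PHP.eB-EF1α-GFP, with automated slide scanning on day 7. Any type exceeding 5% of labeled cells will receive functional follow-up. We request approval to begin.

**Review.** This survey differs from the treatment in both payload and host condition. Either can influence which cells express a delivered gene, so a population can look untouched in the rehearsal and be involved in the real thing.

Endothelium is such a population. Expect about 3% in your survey, which would exclude it from follow-up. Stroke raises the reporter's share to about half. With NeuroD1 it is roughly a tenth on day 3, above your threshold, and then falls to about 1% by day 7. Why is unresolved.

Please revise before starting, since a matched capsid and promoter cannot make this reporter speak for the therapy. Survey the therapeutic construct in stroke mice, dosed as intended, on days 3 and 7 and at the endpoint. Before excluding any GFP-negative population, test it for NeuroD1 RNA and vector genomes, because endothelium can carry the transcript while showing little fluorescence.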